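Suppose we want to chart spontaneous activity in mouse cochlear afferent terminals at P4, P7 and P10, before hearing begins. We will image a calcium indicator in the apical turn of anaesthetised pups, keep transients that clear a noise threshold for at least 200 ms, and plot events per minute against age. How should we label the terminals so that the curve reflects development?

Start with what produces a count. An event must occur, rise above noise, and survive filtering and the duration rule. Ignoring false positives:

Detected rate = true rate × fraction clearing noise × fraction of those surviving analysis.

A curve therefore tracks development only if the product of those fractions stays reasonably steady.

Labelling could affect all three terms. Injecting AAV9-syn-jGCaMP8f at P1–P2 saves breeding, but by P7–P8 it yields roughly tenfold fewer detections than transgenic GCaMP6, as far as different mouse lines can be compared. The favoured guess is that weak expression shrinks the second term. Fast jGCaMP8f signals might instead fail the duration rule, or injection or strain might lower the true rate.

Now let age vary. Older pups have had longer to express the virus, so changing detectability could masquerade as maturation. Multiplying by ten cannot fix this, because the gap at other expression times is unknown.

It follows that the chart should use an inherited reporter, although its capture fraction is also unknown. Breed Snap25-GCaMP6s mice, hold settings constant, check brightness and noise at each age, and plot detected events per minute.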